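Golgi-Cox staining is meant to reveal the shapes of neurons by steeping brain tissue in metal salts. In thawed, unfixed human brain, a warm soak reveals very few, because the tissue breaks itself down, probably ahead of the advancing stain.

Purified proteins can change while waiting too. A two-subunit form isolated for crystallisation may partly separate over days in the refrigerator and cease to give crystals. Both failures describe what the material has become, and say little about how it started. We ask calorimetry users to bear this in mind with plans like the following.

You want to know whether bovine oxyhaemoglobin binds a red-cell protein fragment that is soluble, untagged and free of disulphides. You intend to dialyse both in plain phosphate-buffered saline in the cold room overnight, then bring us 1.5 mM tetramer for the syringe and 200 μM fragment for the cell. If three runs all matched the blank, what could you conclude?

All three runs would share one long wait, so they could agree simply by sharing the same deterioration. The agent here would be the oxidants that oxyhaemoglobin itself produces. These probably explain why millimolar human oxyhaemoglobin can give a false negative after overnight dialysis without reductant, even at 4 °C. We suspect the same of the bovine protein, in which case you would be writing off a real interaction.

Draw no conclusion until you have tested fresh proteins dialysed with 1 mM β-mercaptoethanol, or titrated 600–800 μM fragment into 20–40 μM haemoglobin straight after gel filtration. If you have a known binder, bring that too. Binding to protected haemoglobin but not to the original sample would show that preparation was at fault.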